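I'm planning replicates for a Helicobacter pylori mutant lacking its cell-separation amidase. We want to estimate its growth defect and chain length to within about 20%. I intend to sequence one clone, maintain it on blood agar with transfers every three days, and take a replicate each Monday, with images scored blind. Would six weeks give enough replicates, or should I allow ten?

Before choosing a number, notice that each replicate will descend from the one before. Averaging assumes that the quantity stays put, whereas an impaired strain may improve as it is propagated. Additional measurements then pull the mean further from the starting value.

In the related Campylobacter jejuni, an amidase mutant can shed much of its growth and chaining defect in about five passages, with no suppressor found by genome sequencing. Nobody knows why, and the evidence is qualitative and confined to that species, so for Helicobacter this is a suspicion to test. Still, ten weeks means over twenty transfers. If your clone behaves similarly, you will underestimate the defect and may discard your most faithful replicate, the first, as an outlier.

Put the effort into several independent mutants instead. Freeze aliquots as soon as each is isolated, keeping the small or sticky colonies, and record growth and morphology straight away. Start each replicate from an aliquot with minimal regrowth, and use the variation among isolates to decide how many you need.

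Separately, passage the mutants and parent at least five times, or as often as any working culture, then compare early and late stocks together. Score growth and the full range of chain lengths separately. If they match, passaged cultures are reasonable replicates. If the defect shrinks, report both states with passage numbers and base your estimate on the earliest, even if both genomes look clean.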